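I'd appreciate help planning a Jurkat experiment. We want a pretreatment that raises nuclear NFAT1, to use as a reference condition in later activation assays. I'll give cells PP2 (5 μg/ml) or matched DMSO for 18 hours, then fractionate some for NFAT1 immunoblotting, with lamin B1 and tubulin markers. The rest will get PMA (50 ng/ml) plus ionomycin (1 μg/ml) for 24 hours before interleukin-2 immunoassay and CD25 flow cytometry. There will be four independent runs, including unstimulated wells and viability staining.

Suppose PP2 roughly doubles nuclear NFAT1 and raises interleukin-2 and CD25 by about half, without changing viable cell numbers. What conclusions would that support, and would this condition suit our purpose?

The first consideration is where PP2 acts relative to the stimulus. It inhibits Src-family kinases, including Lck and Fyn, so it might be expected to suppress activation. However, PMA activates protein kinase C and Ras signaling directly, while ionomycin raises calcium and activates calcineurin. Together they bypass the receptor-proximal steps that need Lck, so increased interleukin-2 and CD25 are compatible with continued Src-family inhibition. The concern would become decisive only with stimulation through the T-cell receptor.

A second question is whether the nuclear increase could reflect cytoplasmic carryover. Most NFAT1 in resting cells is cytoplasmic, so modest contamination could matter. To explain a doubling, though, it would have to be consistently greater in PP2 samples across four runs, and it should show up as extra nuclear tubulin. Comparable lamin B1, little tubulin and unchanged viability would make that explanation unlikely.

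The remaining issue is attribution. At 5 μg/ml, roughly 17 μM, for 18 hours, PP2 can plausibly affect kinases outside the Src family. Interleukin-2 and CD25 also depend on AP-1 and NF-κB. The results therefore would not establish that Src inhibition causes the NFAT1 increase, or that NFAT1 causes the stronger response. A reference condition, however, needs a reproducible effect and does not require either mechanism to be proved.

The supposed results would support the conclusion that PP2 pretreatment roughly doubles nuclear NFAT1 before stimulation and enhances the subsequent interleukin-2 and CD25 responses by about half, without a difference in viable cell number accounting for it. The unstimulated wells will show whether PP2 also raises either baseline. The condition would suit the stated purpose in PMA and ionomycin assays, with dose, timing and any washout kept the same. It should not be assumed to transfer to anti-CD3 or antigen stimulation, which PP2 would inhibit while present.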